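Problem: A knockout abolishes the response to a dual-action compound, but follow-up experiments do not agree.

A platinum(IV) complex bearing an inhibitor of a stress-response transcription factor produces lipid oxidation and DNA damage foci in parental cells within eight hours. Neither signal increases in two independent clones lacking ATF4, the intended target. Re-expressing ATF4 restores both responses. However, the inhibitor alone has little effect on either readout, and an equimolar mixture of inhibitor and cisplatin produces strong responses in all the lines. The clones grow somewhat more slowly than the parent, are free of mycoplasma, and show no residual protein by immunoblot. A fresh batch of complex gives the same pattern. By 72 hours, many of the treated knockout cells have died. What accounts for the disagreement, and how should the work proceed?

Most likely, the knockouts activate the prodrug more slowly. Pt(IV) needs reduction to release its platinum and inhibitor, and ATF4 supports cellular reducing capacity through cystine import. The mixture bypasses that step, and the late deaths suggest a delay. Rescue would restore activation too, so it does not prove ATF4 is the target. Reduced uptake of the intact complex comes second. Slower growth is unlikely to explain it, since the mixture still works.

To decide, measure total and DNA-bound platinum by ICP-MS in parental, knockout and rescued cells at about 2, 8 and 24 hours, with cisplatin alongside. Normal total platinum with fewer adducts points to activation, whereas proportionally lower values point to uptake. Extend both damage readouts to 48 hours. Measure glutathione too, but its level neither establishes nor excludes slow activation, because protein cysteines can be the main reductants.

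Evidence on whether Pt(IV) drugs need glutathione is mixed, so check yours by repeating the platinum measurements in parental cells depleted with buthionine sulfoximine. Then try restoring the knockouts' response with ascorbate loading or, if depletion slowed activation, glutathione ethyl ester, washing before dosing to avoid reduction in the medium. Read DNA platination, since antioxidants alter lipid oxidation directly. Include a similarly lipophilic Pt(IV) analogue with an inactive ligand: if it also needs ATF4, the dependence belongs to the carrier. If ambiguity remains, follow intact complex by HPLC-ICP-MS.

Test target engagement separately using ATF4 target transcripts, and compare clonogenic survival before calling the knockouts resistant.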